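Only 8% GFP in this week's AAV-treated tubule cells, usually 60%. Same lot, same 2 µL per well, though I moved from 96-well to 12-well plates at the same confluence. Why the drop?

You almost certainly underdosed them. A 12-well well has about 3.8 cm² of growth area against 0.32 cm² in a 96-well plate, so at the same confluence your 2 µL was shared among roughly twelve times as many cells. It was probably also diluted in about ten times as much medium.

The numbers fit well. With simple Poisson statistics, 60% positive corresponds to about 0.9 effective transducing events per cell. Dividing that by twelve predicts 7 to 8% positive, which is what you saw, so there's no reason to suspect the lot.

Next time, scale by cell number, which means about 24 µL per well. Count a spare well and record the dose as vector genomes per cell so that it carries between formats. Keep the medium depth similar too: if you used 100 µL before, the equivalent is about 1.2 mL. Premix the vector into the medium for even coverage, and keep exposure and readout times the same.

If that uses too much stock, transduce in 400 to 500 µL for the first four to six hours, rocking occasionally so the centre stays wet, then top up. The higher concentration may let you use less, but compare 12 and 24 µL before relying on it. Alternatively, a 24-well plate needs about 12 µL per well and a 48-well plate about 6 µL, if either gives you enough cells.

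Include one 96-well well with the original 2 µL in the repeat. If both formats return to around 60%, you're done. If only the larger wells lag, check the actual cell count and medium volume. If both are low, try a fresh aliquot and earlier-passage cells.

This week's cells can probably be rescued by adding the missing 22 µL or so, provided they're healthy and the experiment can tolerate two exposure times. Allow your usual expression period afterwards, and start fresh if timing matters.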